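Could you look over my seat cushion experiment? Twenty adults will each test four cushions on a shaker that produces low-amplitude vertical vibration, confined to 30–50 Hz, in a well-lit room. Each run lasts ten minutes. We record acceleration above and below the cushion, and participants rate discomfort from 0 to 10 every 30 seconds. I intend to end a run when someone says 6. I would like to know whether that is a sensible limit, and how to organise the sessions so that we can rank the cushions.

Your limit is reasonable, subject to the usual ethics review. Stopping at 6 becomes a problem when it means mild nausea during sustained, sickening motion, because vomiting can then follow within seconds. That kind of motion is slow, mainly below about 0.5 Hz. Your shaker runs only at 30–50 Hz, which feels like a buzz and is far outside that band. Your ratings describe vibration discomfort, so there is no reason to lower the cutoff or budget for vomiting.

I would run it as an ordinary comfort experiment.

1. Measure frequency-weighted acceleration at the seat surface, following ISO 2631-1. Check that each person's total exposure across all four runs is within your institution's limits.

2. Apply the normal exclusions for whole-body vibration, such as pregnancy, back problems and recent surgery. Describe possible tingling and discomfort in the consent form.

3. Explain the scale with written anchors, and give a short practice run so that everyone uses it similarly.

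4. Counterbalance cushion order with a balanced Latin square, assigning five people to each of its four orders. Keep posture and foot position constant, and allow a rest between runs.

5. Take ratings every 30 seconds as planned. Stop at 6 or higher, at ten minutes, on request, or if someone reports pain, numbness or feeling unwell. Log the time and the reason.

6. Calculate transmissibility at each frequency as the acceleration above the cushion divided by the acceleration below it. Values under 1 mean that the cushion reduces vibration.

7. Compare ratings within participants, using a mixed model with cushion, time and run order as predictors. Report early stops for each cushion too, since discarding those runs would flatter the least comfortable one.

Rank the cushions by discomfort, with confidence intervals, and use transmissibility to help explain the differences.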